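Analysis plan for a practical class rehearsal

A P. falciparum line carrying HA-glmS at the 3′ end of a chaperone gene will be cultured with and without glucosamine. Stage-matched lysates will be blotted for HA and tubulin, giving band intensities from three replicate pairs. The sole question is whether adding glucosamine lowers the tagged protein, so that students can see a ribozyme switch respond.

This cassette can raise a gene's resting expression, as it does at pfut. That matters when a knockdown is used to infer how much protein parasites need, which requires measurement against the untagged parent. This rehearsal asks only whether the switch responds, and the answer holds whatever the starting level.

We will therefore normalise HA to tubulin, divide treated by untreated within each pair, and report the three ratios as fractions of the untreated tagged level. If the signal falls consistently, we will use the lysates for the class.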